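A biochemist would naturally assume that changing phosphorylation sites to alanine removes only phosphates. In disordered regions it can also weaken neighbouring binding motifs, probably because partners grip their flanks as well. Phosphorylation then looks more important than it is. An intervention's reach can exceed its label, and everything lost gets attributed to the label.

Consider this imaging project.

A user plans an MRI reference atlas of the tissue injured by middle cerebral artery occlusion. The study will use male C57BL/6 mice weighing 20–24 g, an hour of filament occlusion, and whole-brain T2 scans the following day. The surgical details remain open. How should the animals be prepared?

Closing the common carotid is the overreaching substitution here, and the posterior cerebral artery is the neighbouring motif. Many of these mice supply that artery from the carotid, so closure can add hippocampal and thalamic infarcts, about doubling the lesion. The atlas would draw its borders too wide.

We advise keeping the common carotid open, with entry through the external carotid stump and a 1.5 mm coating that spares the posterior artery's origin. Merely doing less is insufficient in a circulation, where collaterals compensate, so also tie the pterygopalatine artery for the hour. Outcomes are inconsistent between laboratories. Please review the posterior slices from your first animals before committing the whole cohort.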